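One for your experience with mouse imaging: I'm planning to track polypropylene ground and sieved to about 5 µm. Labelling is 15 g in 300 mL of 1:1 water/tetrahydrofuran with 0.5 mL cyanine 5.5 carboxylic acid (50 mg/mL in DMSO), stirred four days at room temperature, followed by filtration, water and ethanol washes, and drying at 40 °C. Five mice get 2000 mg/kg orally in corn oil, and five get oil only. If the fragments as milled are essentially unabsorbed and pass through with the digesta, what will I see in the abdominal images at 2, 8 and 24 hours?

A fragment first spends four days in aqueous tetrahydrofuran. Dissolving or fusing it would require disrupting polypropylene's crystallites, which takes a suitable solvent at far higher temperatures. Here its amorphous regions swell slightly and admit dye, and washing and drying at 40 °C leave essentially the same particle.

It next meets corn oil, stomach acid and bile. The polymer tolerates these, although some unbonded dye may escape. Loss would have to be extensive to change the overall abdominal pattern, particularly because much of the released dye would also travel through the gut, directly or via bile. Modest leakage could give a faint liver signal, which should not be read as particle uptake. Meanwhile, the oil slows gastric emptying somewhat, and the fragment moves on with the digesta.

At 2 hours, expect strong fluorescence over the stomach and small intestine. At 8 hours, it should lie mainly over the caecum and colon, usually weaker overall, with fluorescent faeces already appearing. By 24 hours, it should be faint or near the oil-only background, with any remainder reflecting caecal retention or coprophagy. The images should show transit and clearance, although overlapping gut loops will make exact localisation approximate.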